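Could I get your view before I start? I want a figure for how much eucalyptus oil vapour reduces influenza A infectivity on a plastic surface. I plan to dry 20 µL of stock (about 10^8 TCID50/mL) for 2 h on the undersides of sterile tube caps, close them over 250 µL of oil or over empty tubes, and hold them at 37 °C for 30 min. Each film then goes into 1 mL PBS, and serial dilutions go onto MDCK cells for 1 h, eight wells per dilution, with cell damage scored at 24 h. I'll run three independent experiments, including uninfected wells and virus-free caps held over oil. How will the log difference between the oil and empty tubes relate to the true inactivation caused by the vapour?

My first thought is that two hours of drying will itself inactivate some of this enveloped virus. But both sets of caps get the same drying and warming, so that loss cancels in the ratio. It matters only if too little virus survives to measure a further drop. Each film starts with about 2 × 10^6 TCID50, and a loss of roughly one or two logs still leaves a useful range.

Next I wonder whether oil absorbed by the film could damage the cells or keep acting during titration. The film never touches the liquid, and whatever it absorbs goes into 1 mL and is then serially diluted. I would expect little effect beyond the most concentrated wells, and the virus-free caps will reveal any toxicity there.

The 24 h reading gives me more pause, because wells receiving very little virus may not yet show damage. That lowers both titres by a similar factor, so it mainly costs sensitivity. It would inflate the difference only if vapour-exposed survivors grew appreciably more slowly, and any such delay should largely be confined to their first cycle. With the usual trypsin in the medium, rereading the plates at 72 h would firm up the endpoints.

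I therefore expect the log difference to be a fair estimate of the vapour's inactivation of dried virus over 30 minutes at 37 °C, to within roughly half a log. If the oil-exposed samples fall below detection, I would report the reduction as a minimum, calculated from the empty-tube titre and the lowest non-toxic dilution.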